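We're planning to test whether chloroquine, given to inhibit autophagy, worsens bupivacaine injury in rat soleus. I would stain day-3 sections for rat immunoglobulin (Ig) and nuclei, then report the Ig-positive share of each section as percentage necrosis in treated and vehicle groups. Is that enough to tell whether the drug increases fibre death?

A quick total could report extra death where fibres have only become permeable. In Atg16L1 hypomorphic mice, which have reduced autophagy, normal-looking fibres outside a cardiotoxin lesion show widespread Ig and displaced dystrophin at day 3. They seem to live, as the region is Ig-negative with dystrophin back in place by day 6. The support is purely visual, and it may or may not carry over to your rats, drug and injury, so look.

Inspect whole sections from both groups. List Ig-positive fibres separately if they have normal dimensions and shape, peripheral nuclei and no neighbouring infiltrate. Damaged fibres in the infiltrated lesion still count as necrotic. If the separate list is empty, your planned measure stands.

Otherwise, examine that region in additional rats at day 6. Full-sized, Ig-free fibres with peripheral nuclei and sarcolemmal dystrophin favour survival. Small, centrally nucleated fibres suggest replacement only above the level in uninjured chloroquine-treated rats, and embryonic myosin should confirm it. Add the listed fibres to necrosis if the region was replaced, and omit them if it stayed intact.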